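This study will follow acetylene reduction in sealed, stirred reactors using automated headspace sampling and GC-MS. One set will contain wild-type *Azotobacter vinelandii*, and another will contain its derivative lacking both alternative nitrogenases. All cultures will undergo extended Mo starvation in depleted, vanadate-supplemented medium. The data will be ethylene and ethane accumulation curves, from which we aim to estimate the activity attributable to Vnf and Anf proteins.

We will not equate the difference between strain slopes with alternative nitrogenase activity. Whatever the detector, this starved mutant forms both gases about as fast as its parent, so the difference cancels real activity and ethane does not identify the protein.

Both strains will first be measured with and without 1 µM Mo, against cell-free reactors. Only a depleted mutant at background, paired with an active parent, will be accepted as a negative control. Otherwise, slopes will be corrected against cell-free reactors and reported without attribution to Vnf or Anf.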